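A sterilising filter has pores about 0.2 µm wide, and plenty of marine bacteria are slim enough to slip through. Survey the ocean from what stays on that filter, and its smallest inhabitants will seem rarer than they are.

Now picture a column that holds proteoglycans from the aorta by their charged sugar chains. Fragments without chains wash off early and are undercounted. Each procedure is meant to collect, and each also sorts.

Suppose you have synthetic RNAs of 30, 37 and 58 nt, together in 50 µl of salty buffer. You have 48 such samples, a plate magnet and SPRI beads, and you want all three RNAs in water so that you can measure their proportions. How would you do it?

Beads sort as well. The supernatant is your filtrate, and the shorter RNAs are the likely escapees, making the longest look dominant. Unlike a pore, though, this cutoff moves with the solvent.

For single-stranded DNA at 7.5% PEG, half recovery takes about 39% isopropanol at 58 nt, 48% at 37 nt and 53% at 30 nt. For RNA, those figures are only a first guess. Let the shortest strand decide, and start at 54.5%: add 234 µl of beads, in 20% PEG and 2.5 M NaCl, and 341 µl of isopropanol. Measure each RNA's recovery alone, there and three points either side. Check a known mixture on a gel, and then divide each measured amount by its own fractional recovery.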